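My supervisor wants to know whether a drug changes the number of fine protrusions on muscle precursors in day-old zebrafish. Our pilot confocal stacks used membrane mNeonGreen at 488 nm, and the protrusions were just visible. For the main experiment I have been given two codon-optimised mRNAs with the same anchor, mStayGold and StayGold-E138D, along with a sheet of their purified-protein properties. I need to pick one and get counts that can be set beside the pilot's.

Most people would read the sheet, assume some of the promised brightness gets lost in the fish, and ease the laser down a little. That could give me half the power I need. Barely visible protrusions would sink into noise, and I would undercount them.

At this stage, with this kind of mRNA, I should expect mStayGold to do no better than mNeonGreen for brightness, and E138D to reach about half. Borrowing mBaoJin would not help, as it too is dimmer than mNeonGreen. The family's real merit is that it fades slowly.

I will therefore take mStayGold at the pilot's power. If I have to use E138D, I will double it.

Since that guidance reflects just one microscope, I will first inject my choice and mNeonGreen separately, each with 40 pg of matching mScarlet3 mRNA alongside 40 pg of green. Three fields from about 20 untreated embryos per label, at constant settings, will give me background-corrected green/red averages. Below saturation, I divide the pilot power by the new-to-old ratio. Once protrusions look as clear as before, I will lock the settings for both treatment groups.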